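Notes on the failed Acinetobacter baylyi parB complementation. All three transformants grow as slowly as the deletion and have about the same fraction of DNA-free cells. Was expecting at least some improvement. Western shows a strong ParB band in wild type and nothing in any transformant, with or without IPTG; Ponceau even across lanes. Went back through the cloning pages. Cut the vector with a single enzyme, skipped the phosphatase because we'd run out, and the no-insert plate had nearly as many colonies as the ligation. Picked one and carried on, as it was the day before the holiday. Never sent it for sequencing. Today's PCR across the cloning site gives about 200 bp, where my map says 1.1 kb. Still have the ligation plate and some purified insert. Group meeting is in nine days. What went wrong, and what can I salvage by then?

I almost certainly picked self-ligated empty vector, which explains the 200 bp product and missing ParB. Complementation hasn't been tested yet, and nine days should be enough.

1. On days 1 and 2, I'll screen 48 colonies with one vector and one insert primer, since parB could be in either orientation. As backup, I'll ligate the remaining insert into freshly cut, dephosphorylated vector, with a no-insert control.

2. On days 3 and 4, I'll miniprep and sequence two positives, transforming the deletion while I wait.

3. On days 5 to 8, I'll repeat the Western, growth and DNA staining with and without IPTG, using my current transformants as empty-vector controls.

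If time runs short, I can present the diagnosis and the verified construct.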